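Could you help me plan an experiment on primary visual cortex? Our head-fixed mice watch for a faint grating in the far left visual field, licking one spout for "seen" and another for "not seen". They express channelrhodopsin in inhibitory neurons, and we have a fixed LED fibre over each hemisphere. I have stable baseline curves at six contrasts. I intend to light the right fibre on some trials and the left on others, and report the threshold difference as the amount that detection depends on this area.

Add trials with both fibres on. Silencing one hemisphere can bias the report itself, toward "no" when contralateral to the stimulus and toward "yes" when ipsilateral, probably by unbalancing competing downstream circuits. Your subtraction would add those shifts together and could make a small sensory loss look several times larger. Comparing the right fibre with no light still includes one shift. Bilateral silencing can cancel the bias.

1. Map the grating's representation and its counterpart in the other hemisphere, and centre the fibres there.

2. Interleave conditions. A reasonable but untested split is 12% each for contralateral, ipsilateral and bilateral silencing, 10% with light off the brain, and 54% unlit. Cross each with every contrast, including zero, and sample densely near threshold.

3. Keep light per site equal whether one fibre or two are on. Record to confirm comparable suppression, since incomplete silencing can spare performance, especially at high contrast.

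4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × contrast))) for each condition. Bias is b0 and sensitivity is b1, while threshold, −b0/b1, mixes them. Also report false alarms and d′ = z(hit rate) − z(false-alarm rate) at each contrast. Unilateral fits alone can miss a small slope loss. Use pilot variability across mice to size the cohort for a small bilateral effect.

5. Compare each condition with unlit trials. Imbalance predicts opposite unilateral shifts in b0 and false alarms that cancel bilaterally. Lost evidence predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Both can occur together.

6. Reverse the spouts in some mice. Decision bias follows the yes/no meaning, whereas motor bias follows lick direction.

The evidence is limited, comes from passive whisker detection and is mixed across labs, so check that bias cancels in your task. If it does, report the remaining bilateral sensitivity loss as the sensory contribution.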